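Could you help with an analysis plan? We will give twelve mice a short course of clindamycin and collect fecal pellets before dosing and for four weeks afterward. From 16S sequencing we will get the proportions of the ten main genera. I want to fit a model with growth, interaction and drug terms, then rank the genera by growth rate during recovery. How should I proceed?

A quick ranking from proportions could put the genera in the wrong order. When total bacterial load swings widely, log-ratio Lotka-Volterra growth rates can bear no resemblance to those fitted to absolute abundances, although interactions and drug effects hold up. The evidence is limited to one dataset from antibiotic-treated mice, so check yours.

Measure load in every weighed pellet by qPCR. Divide the loads by their mean and calculate the variance. Near or above 1, leave the log-ratio growth rates uninterpreted.

Multiply proportions by scaled load and fit an absolute model too, using ridge regression for both. Subtract the reference genus's absolute parameters from the others, then correlate the fits separately for growth, interactions and drug effects. Refit with mice omitted and different growth and interaction penalties, setting aside coefficients that change sign or rank.

Will this guarantee a correct ranking? No. The cutoff is approximate, and two models can agree while both are wrong. Rank genera from this fit only if the variance is clearly below 1 and their rates pass both checks. Otherwise, drop the ranking.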